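Healthy neurons in a prion-infected brain slice at twelve weeks might suggest that the infection does no harm. Yet slices from normal mice can take about twenty weeks to show losses. A schedule adapted from faster tissue, which overproduces prion protein, ends before there is any damage to measure.

Marrow cultures invite a similar mistake. The customary one-week harvest catches the immune cells called dendritic cells from one kind of progenitor, while another kind looks barren. Its output peaks after the second week, probably because it passes through several intermediate stages. In both cases, the fast material has set the timetable for the slow.

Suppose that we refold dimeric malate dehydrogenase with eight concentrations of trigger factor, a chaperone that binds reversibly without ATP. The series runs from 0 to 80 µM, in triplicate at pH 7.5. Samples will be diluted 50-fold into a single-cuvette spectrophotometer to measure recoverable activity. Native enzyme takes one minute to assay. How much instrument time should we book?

The only timing available comes from the sample with nothing left to do before it responds. Applied to samples with a step outstanding, such a deadline turns lateness into apparent loss.

Native enzyme corresponds to the fast slices and early progenitors, and chaperone-bound subunits may be the latecomers. With the enzyme GAPDH, subunits can be nearly folded on trigger factor, but rebinding delays their assembly after dilution. Initial rates therefore undercount yield increasingly as chaperone rises. For malate dehydrogenase this is only a suspicion, but 24 one-minute assays could falsely suggest that the chaperone blocks folding.

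Run a pilot before booking. Read the 80 µM sample every 10–15 seconds for 30–60 minutes, with ample substrate, continuing until the trace stops steepening. An assembly lag should shorten with less chaperone, or with more enzyme at a fixed chaperone ratio. If there is one, allow every trace to run well beyond it, remembering that GAPDH can take over ten minutes. At half an hour each, the series would need twelve hours, plus controls. Calculate each yield from that trace's steepest linear segment, relative to equal native enzyme, with both slopes corrected for the blank.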